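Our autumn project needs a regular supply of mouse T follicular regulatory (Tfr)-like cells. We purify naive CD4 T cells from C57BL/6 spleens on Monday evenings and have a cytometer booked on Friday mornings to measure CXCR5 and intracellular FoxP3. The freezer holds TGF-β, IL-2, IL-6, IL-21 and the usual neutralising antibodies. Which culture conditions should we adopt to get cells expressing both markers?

Use one 3.5-day culture with TGF-β present from activation.

1. Seed onto anti-CD3/anti-CD28-coated wells with TGF-β (start at 5 ng/mL), anti-IFN-γ and anti-IL-4 (10 µg/mL each). Early TGF-β induces both markers.
2. Neither add nor neutralise IL-2. The cells' own supply sustains FoxP3, whereas extra suppresses CXCR5 and blockade lowers FoxP3.
3. Omit IL-6 and IL-21. Tregs isolated from immunised mice tolerate them, but they erode culture-induced FoxP3.
4. Harvest on Friday without replating, because double-positives accumulate late. Expect roughly 40%, and confirm this locally, since that figure comes from one laboratory.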